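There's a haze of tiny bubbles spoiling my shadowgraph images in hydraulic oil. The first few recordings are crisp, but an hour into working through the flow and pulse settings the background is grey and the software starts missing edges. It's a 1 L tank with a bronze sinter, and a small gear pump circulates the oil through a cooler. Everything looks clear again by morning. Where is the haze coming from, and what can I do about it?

The haze is most likely fine sparger bubbles accumulating, probably chopped smaller by the gear pump. They take hours to rise through oil, hence the overnight recovery. Starting with clear oil, run the pump alone for an hour, then try the sparger alone once it is clear.

1. If haze needs both, the pump is swallowing bubbles. Move its intake low and away from the plume, add a baffle or settling reservoir, and slow it down. A cooling coil in the tank would let you drop the pump altogether.

2. If the pump alone does it, suspect a suction leak, a splashing return, or a restricted inlet pulling dissolved air out. Reseal the fittings, submerge the return, and use a short, wide inlet hose.

3. If the sparger alone does it, some settings are shedding fines. Gas only in short recording bursts and pause after the worst settings.

Track background grey level and wait whenever it drops more than about 5%. Dividing each frame by a recent background image helps with mild haze, but won't restore blurred edges. If clearing takes too long, swap in a second litre of rested or vacuum-degassed oil at the same temperature. Repeat a few late settings in clear oil, as their sizes may be biased. If you need steady flow baselines, record them first on a clean, dry sinter, since pulsing may draw oil into the pores and leave steady bubbles smaller even in clear oil.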